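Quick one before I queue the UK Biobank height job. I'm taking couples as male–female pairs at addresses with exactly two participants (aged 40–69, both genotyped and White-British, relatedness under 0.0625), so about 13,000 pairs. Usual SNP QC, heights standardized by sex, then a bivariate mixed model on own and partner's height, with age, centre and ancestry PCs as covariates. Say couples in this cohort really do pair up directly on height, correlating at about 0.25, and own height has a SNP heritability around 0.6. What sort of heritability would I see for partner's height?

You should see about 0.04, so roughly 4% against 60% for own height.

If people pair directly on height, your genotype is connected to your partner's height only through your own. Your SNP genetic value correlates with your height at the square root of 0.6, about 0.77, and your height correlates with your partner's at 0.25. Multiplying gives about 0.19, and squaring that gives the variance explained: 0.6 × 0.25² = 0.0375.

With both members of each couple entered, you have about 26,000 records. The usual approximation for unrelated people puts the standard error a little above 0.01, so an estimate anywhere from roughly 0.015 to 0.06 would be unsurprising, and you'll probably be able to distinguish it from zero. The genetic correlation between the two traits should be near one, although imprecisely estimated, because the same variants drive both, with their effects scaled down by a quarter's factor for partner's height.

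Your address rule will admit a few housemates who aren't partners, but unrelated men and women of that age living together are overwhelmingly couples, and the relatedness cut removes siblings and parent–child pairs. Even if 5% were random pairings, the correlation would only slip to about 0.24 and the heritability to about 0.034, well within your sampling error. Go ahead and queue it.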